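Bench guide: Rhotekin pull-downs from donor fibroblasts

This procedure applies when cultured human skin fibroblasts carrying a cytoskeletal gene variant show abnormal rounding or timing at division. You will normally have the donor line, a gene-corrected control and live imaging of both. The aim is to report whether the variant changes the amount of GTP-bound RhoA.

Run the pull-down on synchronized fractions, above all G2, as well as on cycling cultures. A defect can raise RhoA only before mitosis, as Rac1 loss can, leaving ordinary lysates looking normal despite high phospho-myosin.

1. Plate both lines at matched, subconfluent density. Skip serum starvation, because it removes the G2 cells you need.
2. Set up vehicle, double thymidine and RO-3306 dishes to separate a constant difference from a G1/S or G2 one. For RO-3306, begin near 9 µM for 16–20 hours.
3. Confirm comparable DNA profiles and good survival, because primary lines can arrest unevenly.
4. Harvest rapidly on ice with no recovery period. Otherwise, one line may be mitotic while the other remains in G2.
5. Use equal protein and normalize bound RhoA to total RhoA, so abundance is not mistaken for activation. Compare lines within conditions across three or more independent preparations.
6. If activity is elevated, test whether ROCK inhibition corrects unsynchronized divisions, to guard against an arrest artifact.

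The emphasis on G2 rests on limited evidence, so take differences in other fractions seriously too.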